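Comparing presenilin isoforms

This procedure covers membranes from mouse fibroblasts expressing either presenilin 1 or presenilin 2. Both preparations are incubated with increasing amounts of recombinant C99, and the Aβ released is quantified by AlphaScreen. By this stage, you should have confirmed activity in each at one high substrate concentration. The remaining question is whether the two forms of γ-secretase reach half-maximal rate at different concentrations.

1. **Start both titrations together from C99 that you have just eluted, neutralized and quantified.** A shared frozen lot seems a fair control, but it can develop low-substrate lags and steps that could pass for an isoform difference, particularly after a week at −80°C. High activity at saturation does not exclude this.
2. **Measure Aβ promptly, with equal C99 in samples and calibrators.** Aim for less than 5 nM, because uncleaved substrate takes up detection antibody.
3. **Confirm proportional dilution in low-substrate reactions from each isoform.** A further fourfold dilution should yield a quarter of the calculated concentration, within replicate error. Synthetic calibrators cannot expose the suspected bridging of beads by aggregates. If no range behaves proportionally, begin again with new C99.
4. **Compare apparent Km values product by product, using v = Vmax[S]/(Km + [S]).** The Aβ40 fraction decreases as substrate rises.
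5. **Apply step 3 before trusting any thawed stock.** The storage warning comes from a single laboratory, and the first week is not guaranteed to be safe.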